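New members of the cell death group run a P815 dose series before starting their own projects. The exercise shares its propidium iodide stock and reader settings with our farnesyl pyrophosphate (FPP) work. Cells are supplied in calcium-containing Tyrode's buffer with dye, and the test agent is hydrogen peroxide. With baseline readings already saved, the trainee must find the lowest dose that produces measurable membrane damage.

1. Check the agent. FPP can precipitate with calcium, which is why economical FPP assays allow 10 minutes in saline before calcium is added. Hydrogen peroxide stays dissolved in Tyrode's, so keep the supplied buffer.
2. Add freshly diluted peroxide directly to the cells, because dilute solutions lose strength in storage. Include buffer-only additions to reveal background death.
3. Follow fluorescence over time and divide by baseline to account for starting differences. Report the lowest dose that consistently exceeds controls, along with the exposure time, since damage develops gradually.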